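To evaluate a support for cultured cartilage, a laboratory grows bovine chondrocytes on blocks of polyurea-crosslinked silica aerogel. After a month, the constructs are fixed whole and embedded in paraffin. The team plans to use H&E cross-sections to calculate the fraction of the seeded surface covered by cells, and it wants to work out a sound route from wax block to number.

Coverage equals the length of seeded edge bearing cells divided by the total length of seeded edge examined. Both lengths require the support to be visible.

The microtome delivers support and cells together, but the slide then passes through a series of liquids. Early in that series, this aerogel tends to separate from silane, poly-L-lysine and Superfrost surfaces. Its departure erases the edge in the denominator and may remove cells from the numerator. Tracing the leftover outline cannot recover those cells, so the loss has to be prevented at mounting.

It follows that the 5 µm sections should go onto egg albumin-coated glass, where the aerogel can remain through staining and coverslipping. Experience with this coating is narrow and comes from implanted tissue, so first try one construct section and one cell-free section, viewing each before dewaxing and again when finished. The cell-free section also shows how much dye the support takes up by itself.

Calculate coverage only along retained edges. Treat a vanished support as missing data and cut that construct again.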